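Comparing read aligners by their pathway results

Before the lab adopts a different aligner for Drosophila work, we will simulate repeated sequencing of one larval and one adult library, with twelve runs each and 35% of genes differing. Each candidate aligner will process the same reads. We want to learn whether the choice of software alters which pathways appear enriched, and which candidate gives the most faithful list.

1. Obtain edgeR dispersions for the simulator's true counts and each aligner's counts. Simulated resequencing should give medians well under 0.01, and this determines the test.

2. At 0.01 or below, leave sample permutation switched off. Combined with GSEA's usual signal-to-noise metric, it yields many bogus enrichments in simulated counts, and twelve runs per stage do not prevent them. Aligners could agree on a long list of pathways that were never enriched.

3. Rank every table by the same signed adult-versus-larva statistic, and run preranked GSEA with no weighting. Working from ranks and permuting genes sidesteps those calls. Hold the gene list, sets and seed constant so that only the aligner varies.

4. Retest with camera any pathway that would sway the choice. Gene permutation will probably overstate significance wherever set members are correlated.

5. Compare each list with the one from the true counts. How much real enrichment this test detects here is not yet settled, so a pathway missed in both should not count against an aligner.

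6. Adopt the aligner whose preranked results best match those from the true counts.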